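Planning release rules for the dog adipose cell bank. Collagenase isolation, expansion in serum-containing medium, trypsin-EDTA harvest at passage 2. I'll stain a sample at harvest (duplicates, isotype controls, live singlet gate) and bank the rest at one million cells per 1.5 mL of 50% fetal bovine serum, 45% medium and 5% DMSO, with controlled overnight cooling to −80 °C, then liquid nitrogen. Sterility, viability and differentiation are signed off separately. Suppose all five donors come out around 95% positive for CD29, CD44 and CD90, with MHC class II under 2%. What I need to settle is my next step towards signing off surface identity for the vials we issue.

The stained sample and the banked cells share the same history up to harvest. Collagenase can clip surface proteins, but these are replaced during expansion, while most blood cells are left behind with medium changes. Trypsin acts immediately before staining, but damage would lower the signal, and 95% positivity shows that those three epitopes survived. MHC II generally tolerates a brief harvest too.

The paths then separate, so the question is whether freezing makes the vials differ from the sample. Cells could die selectively or lose antigen. With 95% already positive, marker-positive cells would have to survive at only about half the rate of the rest to pull the figure down to 90%. Nothing in controlled cooling with 5% DMSO and serum suggests such selection, and heavy losses would show in your viability testing. CD29, CD44 and CD90 are abundant and generally stable through cryopreservation, so modest dimming would leave cells positive. New MHC II expression needs induction and protein synthesis, which frozen storage does not provide. Dead cells after thawing may bind antibody nonspecifically, but that is not a change of identity.

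Your next step is to record each donor's harvest result against written limits, for example at least 90% for each positive marker and under 2% for MHC II, link it to the vial lot and sign off surface identity. Describe it as a passage 2, pre-freeze profile consistent with adipose stromal cells, supported by your separate differentiation testing. I would expect thawed cells to match and would not hold release for repeat staining unless your regulator requires it.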